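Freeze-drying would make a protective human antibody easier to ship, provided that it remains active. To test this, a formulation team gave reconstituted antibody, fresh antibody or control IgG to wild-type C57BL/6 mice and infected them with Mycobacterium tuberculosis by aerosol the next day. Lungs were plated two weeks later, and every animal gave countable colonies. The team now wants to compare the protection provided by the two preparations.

Lung counts reflect both the treatment and how far bacteria would have grown in that host without it. In mice with humanized Fcγ receptors, the untreated burden can be low at two weeks, which may obscure protection and favors a three-week harvest with a midway second dose. This team used wild-type animals, so that concern does not apply and the two-week counts can be analyzed as usual. Subtract each antibody group's mean log10 count from the control mean, then compare the two preparations directly, reporting confidence intervals for all differences.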